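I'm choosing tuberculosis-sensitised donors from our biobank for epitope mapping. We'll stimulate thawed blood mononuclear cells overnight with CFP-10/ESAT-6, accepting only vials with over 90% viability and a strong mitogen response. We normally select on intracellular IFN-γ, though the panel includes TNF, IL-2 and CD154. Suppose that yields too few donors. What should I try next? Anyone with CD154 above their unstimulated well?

Freezing damage is the usual suspect, but your viability and mitogen criteria already guard against that. What concerns me is enlarging a group by moving to a more permissive signal. A marker with high background supplies extra positives whether or not they are real, since taking away the control removes neither counting error nor incidental activation caused by the stimulus. With CD154 as that marker, a longer donor list would look like success, and you could spend your peptide library on people with nothing to map.

In overnight assays, CD154 alone can greatly overstate who is sensitised. It can be frequent in people negative by interferon-gamma release assay (IGRA), and fail to track conversion. Nobody knows why, and some responses may be real. Experience differs between labs, so see whether it distinguishes your bank's IGRA-positive and IGRA-negative donors.

Your next move is to widen the gate to CD4 cells making any of IFN-γ, TNF or IL-2. Analyse paired well counts with the mixture model MIMOSA, and accept donors who reach both a false discovery rate of at most 0.01 and threefold background. If you're still short, screen more donors at those thresholds.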